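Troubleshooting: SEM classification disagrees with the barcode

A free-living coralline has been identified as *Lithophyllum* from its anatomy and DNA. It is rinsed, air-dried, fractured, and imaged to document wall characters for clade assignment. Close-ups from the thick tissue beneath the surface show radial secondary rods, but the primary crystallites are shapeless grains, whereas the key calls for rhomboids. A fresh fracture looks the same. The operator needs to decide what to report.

**Likely cause:** The images show perithallus, where primary plates often appear ragged or granular. Further fractures through that tissue are unlikely to settle the matter.

**Remedy:** Move to the hypothallus, where the plates are most regular.

1. Find the cell layer that grew on the substrate. If it has eroded, use prostrate cells covering a buried conceptacle near its pore canal.
2. Magnify the junctions between neighboring filaments. Examine the outermost wall layer, ignoring the radial rods and lumen lining.
3. Seek closely packed, thin rhomboids around 0.3–0.4 µm wide in several cells. Use face views, as plates seen on edge resemble rods.
4. If neither kind of hypothallus survives, inspect epithallial and meristem side walls. Irregular grains alone leave the shape undetermined.

**Reporting:** State the tissue with the shape. Hypothallial rhomboids plus radial secondary rods support Lithophylloideae, even with granules in the perithallus.

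**Caution:** This remedy rests on few observations and has had mixed success elsewhere. Verify it by viewing both tissues in a DNA-confirmed voucher.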